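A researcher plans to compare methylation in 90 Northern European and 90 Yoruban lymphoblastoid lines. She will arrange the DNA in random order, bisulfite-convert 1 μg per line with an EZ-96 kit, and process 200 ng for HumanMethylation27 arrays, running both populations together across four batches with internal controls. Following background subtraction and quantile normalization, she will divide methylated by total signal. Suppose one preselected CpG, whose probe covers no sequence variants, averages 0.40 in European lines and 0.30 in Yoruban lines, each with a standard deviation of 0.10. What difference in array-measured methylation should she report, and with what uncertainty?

The array was designed for bisulfite-converted human genomic DNA. It relies on reasonably intact template, efficient conversion and a sequence that matches the probes. Lymphoblastoid lines normally supply good DNA, and the main ancestry-related threat, a variant under the probe, is excluded here. Quantile normalization further assumes broadly similar signal distributions across samples. That is reasonable for two sets of the same cell type, and a difference at one CpG among roughly 27,000 should survive it.

Batch and well position could shift readings, plausibly by a few hundredths. To create a population difference, however, those shifts must track population, and these samples are randomized and run together. As a rough illustration, a batch offset of 0.05 combined with a ten-percentage-point imbalance in allocation would bias the difference by only 0.005, a twentieth of the observed gap. The remaining technical scatter is already included in the stated standard deviations. Adjusting for batch might tighten the estimate but should barely move it.

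The lines also differ from primary tissue, since Epstein–Barr virus transformation and culture can alter methylation, and the two collections may have different histories. This limits any claim that the difference is inherited or present in the donors' blood, but it does not change the measured difference between these lines.

Treating the lines as coming from unrelated donors, the standard error is 0.10 × √(1/90 + 1/90), or about 0.015. She should report array-measured methylation that is 0.10 higher in the European lines, with a 95% confidence interval of about 0.07 to 0.13, or 7 to 13 percentage points on the beta-value scale. This corresponds to t ≈ 6.7 on 178 degrees of freedom, and the preselected site needs no array-wide correction.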